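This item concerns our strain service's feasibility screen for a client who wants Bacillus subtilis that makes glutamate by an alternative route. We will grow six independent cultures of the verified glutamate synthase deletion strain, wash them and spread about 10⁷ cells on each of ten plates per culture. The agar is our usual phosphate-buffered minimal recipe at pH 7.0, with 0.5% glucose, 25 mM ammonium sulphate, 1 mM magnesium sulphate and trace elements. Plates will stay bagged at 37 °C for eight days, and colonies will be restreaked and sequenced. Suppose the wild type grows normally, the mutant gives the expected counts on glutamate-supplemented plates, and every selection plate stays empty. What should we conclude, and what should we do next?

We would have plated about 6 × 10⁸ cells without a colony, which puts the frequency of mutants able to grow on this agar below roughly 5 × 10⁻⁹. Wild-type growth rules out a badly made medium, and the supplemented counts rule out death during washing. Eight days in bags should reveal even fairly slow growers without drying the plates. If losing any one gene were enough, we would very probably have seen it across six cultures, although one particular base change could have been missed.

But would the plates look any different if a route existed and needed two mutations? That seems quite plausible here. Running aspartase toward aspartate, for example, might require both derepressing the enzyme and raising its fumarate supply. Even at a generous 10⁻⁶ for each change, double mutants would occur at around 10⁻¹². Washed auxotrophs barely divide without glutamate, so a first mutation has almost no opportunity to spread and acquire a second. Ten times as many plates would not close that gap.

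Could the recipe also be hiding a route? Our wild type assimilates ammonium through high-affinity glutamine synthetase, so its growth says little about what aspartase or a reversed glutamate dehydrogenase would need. We therefore have no control showing that 50 mM ammonium is enough for the cells we want. Those enzymes spend no ATP to capture it, so their rate in the synthetic direction may depend strongly on its concentration. This also bears on the two-mutation worry. With more substrate, one mutation might suffice, or allow enough slow growth for a second to arise. We cannot tell whether ammonium is limiting, but another eight days of plates is a cheap test before weeks of passaging.

We should tell the client that no suppressor was recovered at 25 mM ammonium sulphate and that feasibility remains open. Next we will repeat the selection at 25, 75, 125 and 175 mM ammonium sulphate, keeping the inoculum and incubation unchanged. The wild type will go on each recipe to reveal salt inhibition. We will restreak colonies on the medium that produced them before sequencing, since our usual agar might reject a real bypass.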